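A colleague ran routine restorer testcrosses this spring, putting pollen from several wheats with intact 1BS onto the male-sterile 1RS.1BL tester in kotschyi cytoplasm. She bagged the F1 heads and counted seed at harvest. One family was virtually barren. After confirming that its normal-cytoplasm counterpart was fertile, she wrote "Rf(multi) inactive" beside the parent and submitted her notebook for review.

That entry is premature. Barren F1s can carry a fully effective allele, and her control implicates only the cytoplasm. She should cross the F1, as seed parent, to the 1RS.1BL maintainer, identify 1B + 1RS.1BL progeny with markers, and compare their bagged heads with a known single-dose restorer. Most likely they will set around two seeds per spikelet despite the unchanged dose, overturning her call. This expectation rests on little material, so she needs the counts. "Inactive" is justified only if barrenness survives repeated backcrossing and a change of tester.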